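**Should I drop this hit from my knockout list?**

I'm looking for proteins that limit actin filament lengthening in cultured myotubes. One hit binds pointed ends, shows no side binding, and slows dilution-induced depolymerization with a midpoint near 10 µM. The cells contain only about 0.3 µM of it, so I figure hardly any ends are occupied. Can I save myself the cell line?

**Best answer:** Keep it until you have measured elongation. Your midpoint describes subunit loss and need not equal affinity. A capper can block addition at a hundredfold lower concentration, which would make 0.3 µM substantial.

Preincubate barbed-end-capped seeds with low nanomolar through micromolar protein, add 2 µM actin (8% pyrene-labeled), and plot control-normalized initial slopes against dose. Run tropomodulin alongside. Compare that curve's midpoint with your cellular concentration.

This behavior is known from a single family in vitro, so don't simply divide by 100. Your hit might really be weak.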